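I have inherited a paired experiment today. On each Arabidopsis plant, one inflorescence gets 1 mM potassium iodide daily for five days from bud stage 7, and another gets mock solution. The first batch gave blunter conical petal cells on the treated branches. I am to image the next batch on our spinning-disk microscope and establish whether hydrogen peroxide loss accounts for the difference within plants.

I should stain every branch for superoxide as well as H2O2. Repeated iodide dosing tends to raise superoxide in mature petals, and pairing cannot cancel something the treatment itself causes.

I will split stage 14 siblings between 40 µM dihydroethidium (DHE) for superoxide and 10 µM CM-H2DCFDA for H2O2. Each needs 30 minutes in 50 mM phosphate buffer, pH 7.4, with three washes after the latter. Extra branches given 5 mM n-propyl gallate should show that DHE dims when superoxide is scavenged.

The camera could saturate if I choose the DHE exposure on mock petals, so I will choose it on iodide petals and use mock for CM-H2DCFDA. After checking all groups, I will lock the settings and image the central adaxial blade.

For each plant, I will subtract background and divide treated by mock. I expect DHE above one and CM-H2DCFDA below one, but labs disagree, so I need my own ratios. If both move, the blunt cells could reflect either change, and I cannot credit peroxide loss alone.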